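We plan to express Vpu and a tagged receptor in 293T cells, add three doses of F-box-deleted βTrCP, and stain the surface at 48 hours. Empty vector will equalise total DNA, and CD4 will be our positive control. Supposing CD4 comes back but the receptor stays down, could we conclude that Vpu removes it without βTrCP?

Unequal DNA loads would be the usual objection, but your filler vector covers that. My concern is that success on one substrate is being used to interpret failure on another. An interfering protein can block some of an enzyme's jobs and spare others, so a control vouches only for its own substrate and readout. Trusting CD4 here could make you discard the very ligase your receptor's removal requires.

For unknown reasons, F-box-deleted βTrCP can rescue one dependent target yet miss another at every dose tested. Your result would be inconclusive.

Knock out βTrCP1 and βTrCP2 together, sequence every allele, and restore each separately, since Vpu relies mainly on βTrCP2. In each line, divide staining without Vpu by staining with it. If the ligase is required, that ratio should approach one in the knockout and recover with the relevant paralog. Run Vpu's ligase-binding serine mutant alongside. Its difference from wild type should disappear and return in step, although a lingering gap may reflect the mutant's loss of AP-1/AP-2 binding.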